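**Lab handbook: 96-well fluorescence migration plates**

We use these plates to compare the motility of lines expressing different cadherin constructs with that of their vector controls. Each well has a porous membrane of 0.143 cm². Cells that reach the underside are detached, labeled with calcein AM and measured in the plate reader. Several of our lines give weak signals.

1. Seed about 9 × 10³ cells per well, equivalent to 2 × 10⁴ per 24-well insert. Crowded, adhesive cells restrain each other, which can invert the ranking.
2. Include wells with tenfold more cells to expose crowding effects.
3. Stop at the earliest measurable time, checking microscopically that sparse cells remain mostly single, because the reader cannot see clumps.
4. For weak signals, add replicate wells first, since extra cells or hours encourage aggregation.
5. Report background-corrected construct-to-control ratios for each density at matched times. If they disagree, the sparse ratio better reflects individual motility.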